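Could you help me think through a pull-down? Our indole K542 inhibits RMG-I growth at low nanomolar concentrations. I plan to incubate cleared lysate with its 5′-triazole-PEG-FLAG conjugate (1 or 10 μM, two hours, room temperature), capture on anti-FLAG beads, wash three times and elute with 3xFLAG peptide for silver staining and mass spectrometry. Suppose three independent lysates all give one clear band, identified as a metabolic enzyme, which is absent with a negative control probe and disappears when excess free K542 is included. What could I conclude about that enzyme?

A silver-stained band reports protein that stayed on the beads through three washes and came off with FLAG peptide. Mass spectrometry names that protein, but neither measurement says what held it there.

The enzyme could in principle bind the antibody, tag or linker, since anti-FLAG beads do collect background proteins. If it had no affinity for K542, however, it should also appear with the negative probe and persist when free compound is added. Its loss under both conditions in three lysates argues strongly against that explanation. It could instead be riding on a partner that binds K542, although that partner should usually appear in comparable amounts. One clear band favours direct binding.

The 5′ linker could also hide a signal by blocking binding to the protein responsible for growth inhibition. That would be a leading explanation for an empty pull-down, but here the conjugate captures a protein and unmodified K542 competes for it, so the linker is tolerated by at least this binder. For the result to mislead, the linker would have to exclude the real target while preserving binding to a bystander. That is possible, particularly with micromolar probe, but nothing observed points to it, and a missed second protein would not undo the binding seen.

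The supported conclusion is that the enzyme is a specific, probably direct, K542-binding protein in this lysate and the leading candidate for its target. The pull-down alone does not establish nanomolar affinity, enzyme inhibition or responsibility for the growth effect. Those claims would follow from showing that free K542 binds or inhibits the purified enzyme at a fitting concentration, and that supplying its downstream product or expressing a resistant variant rescues RMG-I growth.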